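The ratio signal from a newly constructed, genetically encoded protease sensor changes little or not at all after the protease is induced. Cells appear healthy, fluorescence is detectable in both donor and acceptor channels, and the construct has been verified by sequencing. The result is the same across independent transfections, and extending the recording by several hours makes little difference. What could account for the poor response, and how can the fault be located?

The likeliest explanation is that the sensor isn't being cut, but it may instead be cut without much change in FRET. A western blot separates these fastest. Run uninduced and induced cells, probe for the fluorescent proteins and the protease, and include lysate treated with purified protease if available.

If the sensor stays full length, first check that the protease is expressed and active in the same cells, ideally against a known good substrate. If it isn't, fix the induction or co-transfect a constitutive version. If it is, the site is probably crowded by the fluorescent proteins, so add five to ten flexible residues on each side. For TEV, keep glycine just after the cut and follow it with a charged spacer of about ten residues, such as a FLAG tag. A crowded TEV site can stay mostly uncut overnight, and replacing that glycine, even with a residue tolerated in vitro such as methionine, can then nearly abolish the response. Cutting in lysate but not in cells doesn't rule out crowding, because excess enzyme can force a slow site. It can also mean too little protease or different compartments, which you can fix by raising expression or targeting both to the same place.

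If the sensor is cut only after induction, the problem is the readout. Starting FRET may be too low, so bleach the acceptor in uninduced cells and look for donor brightening. Little or none calls for a shorter linker (recheck cleavage afterwards), a circularly permuted acceptor or a better pair. If FRET persists after complete cutting, the fragments may be sticking together, so use monomeric variants (A206K in GFP derivatives). Check also that you are recording acceptor emission under donor excitation, with background subtracted and bleed-through measured in single-colour cells. Fluorescence in both channels doesn't itself demonstrate FRET.

If it is already cut before induction, suspect leaky protease expression. Repeat in cells lacking the protease construct, and tighten the induction if the sensor is then intact. Fragments that persist point to an endogenous protease or internal translation initiation, so change the linker or remove the second fluorophore's start codon.

For the next imaging run, include an uncleavable sensor and the two fluorophores expressed separately. These define your maximum ratio change. If they barely differ on a correctly configured microscope, redesign the sensor or switch to a translocation reporter.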